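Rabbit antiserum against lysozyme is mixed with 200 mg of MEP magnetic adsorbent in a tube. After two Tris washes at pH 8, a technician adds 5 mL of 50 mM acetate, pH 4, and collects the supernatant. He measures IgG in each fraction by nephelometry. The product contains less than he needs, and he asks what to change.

**1. How does a low reading like this come about?**

During batch elution, antibody divides between the liquid and the adsorbent. Weak buffer and crowded particles both favour retention. Even at 20 mg/mL, half his concentration, 50 mM acetate may liberate under a fifth. These two factors can outweigh any drop below pH 4.

**2. Which conditions should replace his?**

He should make 0.08 M sodium acetate with 0.42 M acetic acid, adjust it to pH 4, and suspend the adsorbent in 10 mL for ten minutes with mixing. This gives 0.5 M acetate and 20 mg/mL particles. He can anticipate about three quarters of the bound IgG, or nine tenths after a repeat, but a less pure product.

**3. Can he rely on those estimates?**

They are only starting points, because findings differ between laboratories. He should screen 0.05–1 M acetate on equally loaded samples, calculate eluted IgG/(feed − unbound − wash IgG), and follow albumin by SDS-PAGE. The most dilute buffer that supplies enough IgG is the one to keep.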